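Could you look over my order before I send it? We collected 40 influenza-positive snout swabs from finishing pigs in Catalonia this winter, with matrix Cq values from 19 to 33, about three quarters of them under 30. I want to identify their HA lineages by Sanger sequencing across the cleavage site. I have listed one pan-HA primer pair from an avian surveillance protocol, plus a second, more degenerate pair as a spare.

Replace both with a pool containing one pair each for avian-like H1, human-like H1, pandemic H1 and H3. Avian-validated primers can miss most European swine swabs even at low Cq, probably through mismatches, and another broad pair risks the same. Design from recent regional alignments, spanning 180–230 bases across the cleavage site, with close 3′ matches and little degeneracy. Use 0.2 µM of each primer in one-step RT-PCR. Overall yield may approach three quarters, against perhaps one in seven otherwise. Evidence is limited, so pilot every lineage first.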